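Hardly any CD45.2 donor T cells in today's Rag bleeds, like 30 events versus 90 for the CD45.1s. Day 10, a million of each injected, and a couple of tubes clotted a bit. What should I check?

Check sample recovery first, because both counts are low and clots trap leukocytes. Day 10 is also early, especially if you injected whole splenocytes, of which only about a quarter to a third are T cells. I wouldn't trust the threefold difference yet.

In today's files, compare clotted and clean tubes. If host myeloid events are scarce too, blame the bleed, lysis or acquisition, and look at the time plot for clogs. Then backgate live CD3+ singlets and look for donors stranded as double negatives or double positives. Host myeloid cells should be brightly CD45.2 positive, assuming standard B6 Rags, which checks that antibody for you.

If clean tubes consistently show the same skew, look at the injection mix, since equal cell counts needn't mean equal live T cells. A skew that remains after correcting for input may be a real disadvantage, so examine CD4s and CD8s separately. CD45.1 CD8s can outcompete even wild-type CD45.2 CD8s in these hosts, so compare a CD8-only skew with a matched transfer of two wild-type donors before blaming a mutation.

Rebleed around day 17 to 21, taking 50 to 75 µl straight into EDTA and flicking immediately. Keep washes to a minimum, add counting beads and run the whole tube, aiming for at least several hundred donor events per genotype.

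If blood is still sparse, count spleen and lymph nodes at the endpoint. Low numbers there too would point to poor viability or missed injections.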